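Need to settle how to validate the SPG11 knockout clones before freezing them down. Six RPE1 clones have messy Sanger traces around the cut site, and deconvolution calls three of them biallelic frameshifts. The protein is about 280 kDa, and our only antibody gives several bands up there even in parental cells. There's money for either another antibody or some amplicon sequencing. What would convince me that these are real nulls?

Buy the amplicon sequencing, since another spatacsin antibody may be no cleaner. I'd be convinced by three things:

1. Both alleles carry frameshifts in an early exon shared across transcripts, with no wild-type or in-frame reads above background. RPE1 is near diploid, so expect roughly 50:50. Three alleles suggest a mixed clone, while one needs long-range PCR or a copy number check to exclude a hidden deletion.
2. RT-PCR across the neighbouring exons shows no in-frame skipping. Reduced transcript is supportive but not essential.
3. Spastizin, which depends on spatacsin for stability, is reduced, if you can borrow an antibody.

Freeze all six now, sequence the three candidates alongside parental cells, and take two or three forward. Retry your antibody on a 3 to 8% Tris-acetate gel too, looking for one consistently missing band.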